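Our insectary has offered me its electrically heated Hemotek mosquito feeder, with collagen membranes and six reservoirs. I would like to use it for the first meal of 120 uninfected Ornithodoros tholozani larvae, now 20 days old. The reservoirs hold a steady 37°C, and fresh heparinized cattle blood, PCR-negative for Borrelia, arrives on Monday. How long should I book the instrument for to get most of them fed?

Book a water bath instead, and leave the larvae immersed in blood overnight. They appear too small to attach to artificial membranes, which steady heating will not fix. Drop five into 100 µL of your blood per 1.5 mL conical tube, and incubate at 35°C. Afterwards, rinse them three times with phosphate-buffered saline, blot them dry, and give each engorged larva its own ventilated tube. The optimal duration is unsettled, so log the hours for a few tubes and confirm moulting before you scale up.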